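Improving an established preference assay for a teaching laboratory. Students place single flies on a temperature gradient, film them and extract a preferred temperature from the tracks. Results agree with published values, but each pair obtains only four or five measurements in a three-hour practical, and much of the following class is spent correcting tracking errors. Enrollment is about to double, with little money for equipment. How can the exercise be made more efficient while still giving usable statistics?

Shorten the trials and drop the tracking. A lone fly usually settles in about three minutes, so one reading then gives much the same answer as a long track. With handling, each rig can yield 24 to 30 measurements in two hours.

1. Check the timing. Settling can vary with the runway and strain, so compare positions at 3, 10 and 20 minutes in a dozen or more existing videos. Wait longer only if the drift matters relative to the effect students will measure.
2. Prepare ahead. Equilibrate the plates and sort the flies before class.
3. Take one reading. Aspirate a fly in without anesthesia, leave it undisturbed for three minutes, and note its position against a printed scale calibrated to floor temperature. Recheck the gradient between flies.
4. Pool the results. Use one temperature per fly. Alternate treatments on every plate, since preference rises through the day, and record rig and time in a shared sheet. With an SD of 1.5°C, about 36 flies per group gives 80% power to detect 1°C.

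For the doubled enrollment, two pairs can share a rig and still get 12 flies each.

If you need more, or your flies settle slowly, laser-cut or 3D-print six to eight lanes, about 5 mm wide and 3 mm deep, under a clear lid with loading holes. Photograph one fly per lane and swap treatments between lanes each run. Pilot one insert against the old setup first, rechecking settling time and floor temperatures in the center and edge lanes with the lid on. Alternatively, release 20 to 30 flies together and photograph the distribution, counting each run as one replicate. Groups still need the usual 20 to 30 minutes.

If tracking is itself a teaching goal, use a matte white floor, diffuse even lighting and a cardboard hood against reflections. Clamp the camera or phone, lock its focus and exposure, and check a ten-second test clip. Take a frame every five to ten seconds. A shared Fiji macro or Python script can subtract an empty-lane image and find one dark spot per lane, dropping ambiguous frames. Use each fly's median after settling, since frames are not replicates, and analyze each run while the next records.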